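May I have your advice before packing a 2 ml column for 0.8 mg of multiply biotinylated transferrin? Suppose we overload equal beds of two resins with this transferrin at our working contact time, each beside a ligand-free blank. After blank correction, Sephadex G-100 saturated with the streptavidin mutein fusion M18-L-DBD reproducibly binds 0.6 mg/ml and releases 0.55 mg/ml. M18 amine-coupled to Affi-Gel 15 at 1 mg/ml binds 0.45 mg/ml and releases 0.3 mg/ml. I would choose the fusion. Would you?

On those readings, I would. Choosing an oriented resin goes wrong when good binding per ligand is taken to mean good binding per millilitre. With heavily biotinylated BSA, for instance, the fusion resin carries less ligand and holds about half as much as M18 Affi-Gel.

Your figures would already be per millilitre, with your own target, under your own conditions, and corrected for the bare support. They include the effects of both ligand density and binding per ligand, and they cover recovery too. An estimate borrowed from albumin should not override them, whatever makes transferrin behave differently.

1. Saturate 2 ml of Sephadex with the fusion, exactly as for the small bed.
2. Multiply measured capacity by volume: 0.6 mg/ml × 2 ml gives 1.2 mg, so your sample uses two thirds of it.
3. Keep the same buffers and contact time. If the recovered fraction stays the same, expect a little over 0.7 mg back.

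Pack the fusion resin and load the full 0.8 mg.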